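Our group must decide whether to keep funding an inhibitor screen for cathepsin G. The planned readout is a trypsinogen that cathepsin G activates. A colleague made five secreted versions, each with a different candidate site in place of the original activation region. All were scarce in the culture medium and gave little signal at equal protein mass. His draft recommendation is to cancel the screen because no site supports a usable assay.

Cancellation does not follow from these data. All five reporters lack trypsinogen's acidic propeptide, so their failures may have one shared cause. That omission can depress production and cut activated trypsin activity severalfold, even with a good cleavage sequence. Loading equal mass does not correct for protein that cannot become active.

Postpone the decision for one round of cloning. Restore the complete propeptide after the signal peptide, follow it with each candidate site, and join that site to mature trypsin so cleavage leaves no extra residues. Purify old and new versions in parallel using C-terminal tags, and tabulate yield and specific activity separately.

Incubate each with and without cathepsin G until activation levels off. Calculate the window as Vmax with activator divided by Vmax without it, and check the best candidate's processing by blotting and N-terminal sequencing. Exclude enterokinase from the reagents, since the restored segment responds to it.

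Base the funding decision on the rebuilt reporters' windows and yields. Rescue is not established for cathepsin G, but the paired measurements will show whether it occurs.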